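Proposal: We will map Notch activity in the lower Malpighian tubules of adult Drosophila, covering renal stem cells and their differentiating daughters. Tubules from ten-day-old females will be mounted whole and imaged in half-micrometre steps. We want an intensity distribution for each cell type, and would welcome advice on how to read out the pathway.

Review: A single readout must serve two populations that may differ greatly in signal. Methods generally become standard where they work easily, and elsewhere they can return a blank despite real activity. For example, a brief biotin pulse that lets the enzyme UltraID tag neighbouring proteins in cell lines can yield nothing in primary T cells, which do label with more biotin and time.

Your renal stem cells could be the difficult population, and might be declared free of Notch activity. That is only a suspicion for tubules. In the adult midgut, however, Su(H)GBE-lacZ does miss low stem cell activity, while E(spl)mβ-lacZ detects it beside much brighter enteroblasts.

Please pilot both reporters, assigning cell types by independent markers. Include reporter-free tubules to establish background, and induce Notch RNAi in adult progenitors for up to a week, with matched controls. Adopt mβ for the map if it lifts renal stem cells above background and knockdown removes that signal.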